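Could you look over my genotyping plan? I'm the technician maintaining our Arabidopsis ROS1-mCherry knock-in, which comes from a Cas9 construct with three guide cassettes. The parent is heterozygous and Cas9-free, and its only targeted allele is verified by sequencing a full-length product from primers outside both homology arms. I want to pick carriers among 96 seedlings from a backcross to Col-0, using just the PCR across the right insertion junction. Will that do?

Yes, it will. A single junction misleads when you are looking for new knock-ins, because each transformant may have repaired the break differently. At ROS1, where one guide performs well, three or four cassettes give severalfold fewer precise alleles even though junction positives remain common. That outcome differs between labs, so someone making new lines should default to one cassette and check it against three by full-length PCR.

Your parent, however, has just one targeted allele, and you already know its whole structure. A seedling with that junction has inherited that allele. The number of cassettes used to make it has no bearing on this job.

1. Label the seedlings and extract DNA from a small piece of leaf from each, keeping the plate positions matched to the pots.
2. Run your usual right-junction PCR, with one primer in the insert and the other in genomic DNA beyond the homology arm.
3. Include the parent as a positive control, with Col-0 and water as negative controls. Repeat the run if any of these gives the wrong result.
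4. Amplify an ordinary genomic fragment from the same extracts, so that a failed DNA preparation is not scored as a noncarrier. Extract again where that fragment is missing.
5. Call a seedling a carrier when its junction band matches the parent's. Expect about half to qualify. All carriers will be heterozygous, since the other parent is wild type.
6. Record the calls with a reference to the parent's sequence file, so that the next person can see which allele is being followed.

There is no need to repeat the long PCR on every seedling. Run the plate as you planned and grow the positives for your next cross.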